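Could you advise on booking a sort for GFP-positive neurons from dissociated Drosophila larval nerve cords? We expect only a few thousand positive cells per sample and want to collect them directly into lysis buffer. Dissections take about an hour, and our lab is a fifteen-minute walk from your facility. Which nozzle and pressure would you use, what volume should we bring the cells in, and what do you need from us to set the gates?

We'd use a 100 µm nozzle at about 20 psi, which is gentle on larval neurons. An 85 µm nozzle carries over less sheath if your lysis volume is tiny, but needs higher pressure. Book 90 minutes initially, allowing for dissection, dissociation and the walk when choosing your start time.

Bring each sample in 300 to 500 µL of cold Schneider's medium or PBS with 0.1 to 1% BSA, passed through a 35 to 40 µm strainer. Fifteen minutes on ice is fine. Please bring spare buffer and message us as you leave.

For gates, we need identically dissociated GFP-negative cords of the same stage, a little spare GFP-positive material, and a viability dye such as DAPI. DRAQ5 helps distinguish these very small cells from debris. Tell us beforehand about your driver, other fluorophores, sample number and downstream kit.

For RNA extraction, bring low-binding tubes containing 350 µL of lysis buffer such as RLT Plus. A few thousand cells add roughly 10 µL, which is fine for columns but too much for many direct-to-cDNA kits. Vortex, spin and freeze on dry ice straight after sorting.

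We'd suggest a pilot first, sorting some cells into medium to check them under a microscope. If recovery is low, add a second dissector so you can pool more cords within the hour.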